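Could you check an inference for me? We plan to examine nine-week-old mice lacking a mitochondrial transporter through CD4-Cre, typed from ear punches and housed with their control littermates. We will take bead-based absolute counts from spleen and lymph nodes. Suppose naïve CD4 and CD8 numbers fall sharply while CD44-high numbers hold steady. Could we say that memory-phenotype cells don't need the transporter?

People will ask whether shifting percentages have fooled you, but absolute counts take care of that. What troubles me is reading a steady number as evidence that the same cells are doing well. A compartment that refills itself can keep its size while impaired residents give way to a few unimpaired ones.

Your unimpaired cells would be the rare ones that escape Cre. A shortage of T cells drives them to divide and raise CD44, sometimes even in mice this young. You could thus declare the transporter unnecessary in a population that exists because it kept the transporter.

Ear DNA cannot settle this. Sort CD4 and CD8 cells separately into naïve, CD62L−CD44+ and CD62L+CD44+ fractions, and run PCR distinguishing the floxed allele from the deleted one. If the CD44-high cells retain the gene, report that mutants were lost and undeleted cells grew out, which gives no evidence that mutants become memory cells. To ask whether true memory needs the transporter, delete it inducibly after a primary response.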